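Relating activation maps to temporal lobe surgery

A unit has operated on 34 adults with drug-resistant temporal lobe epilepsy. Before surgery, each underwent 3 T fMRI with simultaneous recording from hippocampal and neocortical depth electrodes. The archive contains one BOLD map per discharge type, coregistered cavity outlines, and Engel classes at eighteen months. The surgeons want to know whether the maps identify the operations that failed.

Begin with positive clusters at z > 3.1 and cluster P < 0.01. Retain a map when its two strongest cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1, and then assign its category.

| Finding | Category | Reading |
|---|---|---|
| The top peak was removed. | Fully concordant | Success is not assured. |
| It was spared within 2 cm, with its cluster partly removed. | Partially concordant | Withhold prediction. |
| Only a weaker cluster was removed. | Partially discordant | Withhold prediction. |
| No significant cluster was removed. | Fully discordant | Failure is likely. |

Apply Fisher's exact test to the first and last rows, contrasting Engel I–II with III–IV. List the middle rows separately.

Predicting failure from every spared peak is too pessimistic, because patients in the third row often fare well. A hippocampal contact may suppress nearby signal enough to make the true focus rank second. Including such maps can leave only about three in five failure predictions correct.

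Support for this scheme is limited, and centres disagree. Test it locally by changing thresholds and pooling the rows as a sensitivity analysis.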